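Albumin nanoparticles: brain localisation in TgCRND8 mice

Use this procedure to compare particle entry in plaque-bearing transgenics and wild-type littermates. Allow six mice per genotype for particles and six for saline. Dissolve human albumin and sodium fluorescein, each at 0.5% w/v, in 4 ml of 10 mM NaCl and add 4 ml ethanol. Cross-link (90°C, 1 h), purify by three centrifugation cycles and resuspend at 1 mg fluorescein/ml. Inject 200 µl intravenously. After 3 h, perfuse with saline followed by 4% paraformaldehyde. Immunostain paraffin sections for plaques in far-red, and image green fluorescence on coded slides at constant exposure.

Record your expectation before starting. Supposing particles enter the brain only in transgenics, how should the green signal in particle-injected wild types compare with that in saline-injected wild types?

The two wild-type groups should look essentially the same, with only tissue autofluorescence in the brain parenchyma.

The fluorescein is trapped in the albumin without a covalent link, so some may leak out in the circulation. Could that brighten a brain that admits no particles? The free dye would have to cross the blood-brain barrier and then stay in the tissue until imaging. Fluorescein is charged at blood pH and crosses an intact barrier poorly. Much of what leaks will be cleared within three hours, and saline perfusion flushes out the dye and particles still circulating. Any trace that does enter has no amine for paraformaldehyde to fix, so it should wash out during fixation, alcohol dehydration and immunostaining. Leakage is therefore very unlikely to add measurable signal.

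Background from fixation and lipofuscin is shared by both groups and will appear alike at constant exposure. Record the expectation as no difference beyond ordinary mouse-to-mouse variation.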